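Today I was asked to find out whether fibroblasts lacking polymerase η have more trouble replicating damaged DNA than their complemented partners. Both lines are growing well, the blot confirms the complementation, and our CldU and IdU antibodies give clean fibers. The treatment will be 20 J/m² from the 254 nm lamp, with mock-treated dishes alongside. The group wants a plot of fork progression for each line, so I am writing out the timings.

Do I need a wait before the second label? That matters for drugs such as illudin S, which require activation and whose effects build for hours after washout. Here the damage comes from ultraviolet light, so the lesions are already present when the lamp goes off. A gap would only cost me the pairing of tracks.

I will use the ordinary design, with 30 minutes of CldU, a wash, irradiation, and then 30 minutes of IdU at once. I will calculate IdU/CldU for each joined two-color fiber and compare the lines alongside their mock controls.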